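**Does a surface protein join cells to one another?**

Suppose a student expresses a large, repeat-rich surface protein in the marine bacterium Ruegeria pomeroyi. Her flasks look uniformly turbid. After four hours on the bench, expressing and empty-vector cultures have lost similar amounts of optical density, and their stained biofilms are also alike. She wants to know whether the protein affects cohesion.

Coming together and staying together are different properties. Settling requires free cells to meet and form sinking aggregates, while biofilm staining requires attachment to a substrate. A protein may do neither and still make packed cells harder to part.

The pellet dispersal assay supplies the missing contact. Late exponential cells are diluted to OD600 0.5, and 5 mL portions are centrifuged in identical 15 mL tubes for 5 minutes at 3,200 × g and 4 °C. Crucially, the pellet is left intact in its own supernatant. Tubes are rolled at 33 rpm at room temperature, and the top layer is read at 0, 30, 45, 60, 90 and 120 minutes.

Each interval's length is multiplied by its mean OD, and the products are summed. These areas, from three or more independent experiments, are compared by ANOVA with Tukey's test. Provided fully resuspended totals agree, a lower area suggests stronger association, although packing or tube adhesion may contribute.

Experience with the assay is narrow, so the student should first verify that her control erodes gradually.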